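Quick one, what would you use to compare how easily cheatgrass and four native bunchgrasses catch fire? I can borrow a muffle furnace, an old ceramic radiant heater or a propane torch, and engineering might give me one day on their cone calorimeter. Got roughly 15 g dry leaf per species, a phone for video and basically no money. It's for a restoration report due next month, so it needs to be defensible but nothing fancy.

I'd use the ceramic radiant heater and measure time to ignition from phone video. It gives repeatable heating, works with small samples, and lets you practise without a booking.

Dry all five species together at 60 °C for 48 hours and store them sealed. Cut the leaves to about 5 cm and spread 1 g portions to the same depth in a shallow wire mesh basket. Ten runs per species leaves 5 g for setup and mishaps. Keep the grass off the heater itself, because fine leaves can ignite on contact, leaving no delay to compare. Warm the heater for 20 minutes, fix it roughly 5 cm from the sample, and clamp a small pilot flame just above the grass, clear of the leaves. Work under extraction with a draught shield.

Heaters differ, so set the distance using your finest and coarsest grasses. If you can borrow a thermocouple, start with 370 to 400 °C at the empty basket. Widen the gap if ignition is immediate, narrow it if samples only smoulder, then leave it fixed. Dry grass may take just a few seconds, which is fine if that clearly exceeds your loading time.

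Slide each basket in against a stop and count frames from arrival to sustained flame. Run ten rounds with every species once per round in random order, adding a filter paper reference to catch drift. Record flame duration too, and count anything unlit at 120 seconds as a non-ignition. Report means with confidence intervals, and compare log times by ANOVA with round as a block. If the leaves were pooled, say that the replicates are subsamples.

The cone calorimeter is better if you need heat release rates or a recognised standard, but its 10 cm square holder would use up your material in a few runs. If the heater can't light the grass, use the muffle furnace at about 500 °C with the same portions, letting it recover between runs and turning it down if ignition is immediate. I'd skip the torch, which lights almost any dry grass instantly.

In the report, make clear that this compares leaves at equal dryness. Cheatgrass is hazardous largely because it cures early and forms continuous fine fuel, so similar ignition times would not mean similar fire risk. Field notes on curing dates and cover would strengthen your case considerably.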